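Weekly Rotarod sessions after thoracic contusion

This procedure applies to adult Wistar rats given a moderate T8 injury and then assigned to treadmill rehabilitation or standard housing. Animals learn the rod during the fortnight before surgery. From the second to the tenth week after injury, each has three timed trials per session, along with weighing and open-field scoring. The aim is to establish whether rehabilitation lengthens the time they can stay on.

A rat may leave the rod because it cannot stay on or because it will not try. Be prepared for a third to a half to refuse, although laboratories may differ. Scoring both as zero adds variance, and 40% refusal unrelated to ability shrinks group differences by 40%. Deleting all zeros removes the worst-affected rats and exaggerates recovery.

1. Before testing begins, write down the analysis below and define an attempt as grasping with the forepaws and working to stay on. Even paraplegic rats should manage this, because thoracic lesions spare the forelimbs.
2. Film each placement. A blinded operator records grasp and effort before latency, so the time does not color the judgment.
3. Time all attempts. If the rat tries but cannot support itself, code inability and enter 0 s, which is a real measurement.
4. If it fails to grasp, releases passively or jumps, rest it and retry up to twice. Check for pain, illness and ability to grip a cage lid, to catch physical causes. Code persistent non-attempts as refusal, with no latency.
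5. Keep columns for grasp, hindlimb stepping, outcome code, retries, latency, weight and that week's open-field score, so entries can be audited.
6. Average each session's attempts, including inability zeros. A session without attempts is missing, since it measured nothing.
7. Tabulate refusals by group and week. Reanalyze with refusals as zeros and state whether the conclusion changes, because weaker rats may refuse more.
8. Have a second blinded rater code the films. Review zeros from rats with weight-supported open-field steps, and compare late declines with weight, as growth may make the task harder.

Allow for refusal in group sizes, and keep open-field scoring primary unless a pilot shows good participation. The grasp criterion rests on reasoning, has not been validated, and is unsuitable for cervical injuries. Separating refusals has not been shown to reveal a treatment effect.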